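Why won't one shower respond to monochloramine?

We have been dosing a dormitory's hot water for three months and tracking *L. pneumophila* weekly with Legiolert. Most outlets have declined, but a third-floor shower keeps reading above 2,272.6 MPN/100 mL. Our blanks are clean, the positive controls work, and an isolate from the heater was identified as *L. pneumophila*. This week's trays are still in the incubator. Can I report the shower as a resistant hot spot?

Not yet, and please save those trays. Another bacterium living in that shower could turn the wells brown or cloudy every week. Your controls would still pass, and the heater isolate tells you only about the heater.

From each tray, pick positive wells at random, including large and small ones, and run *L. pneumophila*-specific PCR. Open the wells under BSL-2 containment. Five confirmations out of five support a true-positive fraction of at least 55% with 95% confidence, and ten out of ten raise that to 74%.

A tray with no failures keeps its MPN, with the number tested stated. Otherwise, test all its other positives and look up the MPN using only confirmed wells, or call it unquantifiable. A percentage correction won't work on a nonlinear, saturated reading.

Streak failed wells on BCYE agar, retest the colonies, and identify any recurring organism by 16S rRNA gene sequencing. Mark readings from discarded trays as presumptive and resample, taking a liter so you can add plates and qPCR. Even a shower with interference may also contain *Legionella*.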